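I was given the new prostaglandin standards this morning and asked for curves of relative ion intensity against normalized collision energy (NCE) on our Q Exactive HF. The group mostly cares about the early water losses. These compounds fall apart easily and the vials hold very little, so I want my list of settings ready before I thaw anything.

Mediator curves on this instrument are often flat from NCE 10 to roughly 18, and fragility is no guarantee of an exception. Small steps down there would probably waste my standards. I'll compare repeated scans at 10, 18 and 20 first. If only 20 differs, 10 stays as my single point inside the plateau, and I'll continue with 22, 24, 27, 32 and 40. If 18 already differs from 10, I'll add lower points, and if nothing differs, I'll look higher. My fits will start at the edge, and I'll trust them only above it.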